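Someone screening for antibiotics with luminous bacteria would naturally assume that a glowing well contains no drug. Yet reporter cells added in agar can die directly above an antibiotic producer and go on shining around the rim, probably because greasy compounds travel poorly through the gel.

An anatomist counting nerve cells in a fish retina can be similarly deceived. Where the eye's jelly clings to the tissue, cells stain faintly and are missed, which probably makes a continuous band look broken. Both measurements depend on a chemical reaching its target, and both record a failure to arrive as an absence.

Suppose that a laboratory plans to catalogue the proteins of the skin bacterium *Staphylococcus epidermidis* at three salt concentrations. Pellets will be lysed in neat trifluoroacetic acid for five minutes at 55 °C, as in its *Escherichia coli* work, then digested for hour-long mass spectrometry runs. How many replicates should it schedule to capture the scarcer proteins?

That calculation presumes that the acid gets through a much thicker wall than the one it was adopted for. If the wall obstructs it, as agar may obstruct an antibiotic or jelly a stain, every replicate will be shallow, and proteins that are present will be listed as missing.

For this species, that is only a suspicion. In its relative *S. aureus*, however, the acid delivers about a third as many identified peptides as bead-beating, with the wall a plausible but unproven culprit. The cells all die and protein yield looks ordinary, so lysis has to be validated by peptide identifications in each species.

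Schedule a pilot first. Split one culture, and prepare triplicates with acid and triplicates with hot 2% SDS followed by 0.1 mm silica beads, beaten three times for 45 seconds at 6.5 m/s. Run equal peptide loads identically, disabling match-between-runs, which borrows identifications from other samples. Keep the acid if depth is comparable, and only then work out replication using the chosen method.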